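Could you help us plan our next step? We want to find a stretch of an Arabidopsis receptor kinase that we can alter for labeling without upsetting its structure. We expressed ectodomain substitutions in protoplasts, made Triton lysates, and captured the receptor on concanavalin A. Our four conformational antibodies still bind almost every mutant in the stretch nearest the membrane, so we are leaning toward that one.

Ordinarily one would accept retained binding as proof of folding, but extracted, lectin-captured receptor can look sound where membrane-associated receptor does not. Before committing, stain fixed, permeabilized protoplasts for flow cytometry with titrated antibodies, including the mutants that passed. In both assays, compute 100 × (mutant − mock)/(wild type − mock), omit mutants expressing below about 40%, and flag those under 50% with all four antibodies, provided these cover several independent sites. Favor positions that pass both ways, and check repeatable conflicts against surface delivery. Your formats may agree, but only comparing them will tell.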